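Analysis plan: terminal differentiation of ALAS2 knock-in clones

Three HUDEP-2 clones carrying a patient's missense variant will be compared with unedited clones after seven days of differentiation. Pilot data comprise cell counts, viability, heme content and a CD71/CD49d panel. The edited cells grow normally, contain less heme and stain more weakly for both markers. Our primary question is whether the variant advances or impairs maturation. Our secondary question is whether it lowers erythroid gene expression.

**Primary endpoint.** Morphology will decide the direction of the effect. In heme-deficient, iron-loaded cells, CD71 and CD49d can both fall even though fewer cells have matured. CD49d will not count as confirmation, because one disturbance may shift both markers. Additional clones would repeat that bias, and normal growth does not exclude it.

We will score coded May-Grünwald-Giemsa cytospins for the proportions of proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts. Scorers will rely on nuclear condensation and cell size, since low heme alters cytoplasmic color.

**Iron status.** Cultures with and without 100 µM sodium ferrous citrate will be assessed with Prussian blue and a labile iron probe. A ring sideroblast must have at least five granules covering at least one-third of the nuclear circumference. Unchanged transferrin receptor mRNA will not be taken to exclude loading.

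**Rescue.** Parallel cultures will receive 1 mM 5-aminolevulinic acid during differentiation to bypass ALAS2, and will then be restaged. More heme, more mature forms and fewer rings will support a maturation defect caused by heme deficiency. Heme and globin alone will not define stage, because the variant can lower them at any stage.

**Expression.** If edited cells lag, we will use earlier harvests of unedited cells, choosing from days 4 to 6 one that looks no more mature than the day 7 mutants. We will not sort on either marker. A deficit that persists against this control is unlikely to result from delay alone. Every assay will include its own such comparison.

**Reporting.** We will claim impaired maturation only if our slides show it, and will disclose any conflict with flow cytometry. Claims about rate will require a time course. Evidence for marker reversal comes from one cell line and offers no correction factor. Iron is an unproven cause of the shift, and morphology is itself imperfect.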